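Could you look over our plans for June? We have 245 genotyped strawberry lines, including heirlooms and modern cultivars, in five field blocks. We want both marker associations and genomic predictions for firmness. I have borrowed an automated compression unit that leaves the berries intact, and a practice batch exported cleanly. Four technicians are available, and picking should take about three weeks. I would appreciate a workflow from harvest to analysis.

Build the season around two hand scores, one for skin and one for flesh. Relying on the unit alone could cost you associations and accuracy, and one reading cannot separate tissues whose genetics partly differ.

Before harvest, train all four technicians together on nine-point scales. They should thumb-rub skin (very fragile to very strong) and gently squeeze flesh (very soft to very firm).

On each picking day, take three ripe primary or secondary berries per plot. Run the unit, then score them, noting technician and date.

Afterward, fit each trait as line + date + technician + error, with only line fixed. Test the random terms and block by likelihood ratio, and use replication-weighted adjusted means for mapping and prediction.

The case for hand scoring rests on limited evidence, so compare broad-sense heritabilities and predictions of held-out means over about 100 random 80:20 splits. Switch to the unit only if it does at least as well on both. If many loci contribute, select on genomic predictions.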